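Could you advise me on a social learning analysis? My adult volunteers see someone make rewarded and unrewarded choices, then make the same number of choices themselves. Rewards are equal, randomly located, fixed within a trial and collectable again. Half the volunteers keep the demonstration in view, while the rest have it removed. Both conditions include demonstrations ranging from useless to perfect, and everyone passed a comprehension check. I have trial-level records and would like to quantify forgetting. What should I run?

Start by finding out what each volunteer was doing. With the demonstration gone, a minority may reproduce the whole thing, failures and all, and passing your check does not rule that out. Those people have retained every location, but a condition average counts their errors as forgetting.

For each person, take the trials whose demonstration contained a failure and calculate the share copied exactly. Treat half or more as habitual copying, checking that threshold against the distribution. Do likewise for complete avoidance, using demonstrations containing a success. Compare how common each type is between conditions.

Next, plot omitted successes (M) and repeated failures (F) against demonstration quality. Copying causes most errors after poor demonstrations and none after perfect ones, whereas forgetting successes causes omissions even after perfect ones.

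Calculate expected rewards lost as (1−p)M + pF, where p is the chance that an undemonstrated option pays. Present the gap with and without copiers, as a description only, since removal affects who copies.

Choices cannot reveal motives. Next time, test location and outcome recall separately and ask volunteers what they were aiming for.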